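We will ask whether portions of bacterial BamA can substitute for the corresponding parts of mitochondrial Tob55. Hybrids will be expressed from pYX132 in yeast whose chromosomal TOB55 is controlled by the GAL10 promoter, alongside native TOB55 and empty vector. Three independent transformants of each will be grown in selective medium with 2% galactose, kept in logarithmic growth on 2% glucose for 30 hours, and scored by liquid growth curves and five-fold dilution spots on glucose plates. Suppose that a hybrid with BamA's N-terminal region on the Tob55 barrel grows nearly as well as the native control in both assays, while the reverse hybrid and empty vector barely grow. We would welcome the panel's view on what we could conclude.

Residual or leakily expressed Tob55 could in principle support an inactive hybrid, but it would have to sustain nearly normal growth. Your empty-vector cells have the same promoter and history and barely grow, so that supply is inadequate. Thirty hours of logarithmic growth also dilutes the original protein by very roughly a thousandfold. Carryover is therefore not a credible explanation for the rescue.

The reverse hybrid's failure is less informative, because poor expression, import or assembly would look the same as an inactive barrel. Immunoblotting mitochondria, with carbonate extraction and native gels, would help separate these possibilities. Also, tolerating BamA's N-terminal region does not show that it performs a function, since the Tob55 barrel may suffice for growth. A barrel-only construct would test that.

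You could conclude that the hybrid carrying the Tob55 barrel really complements Tob55 depletion, so the native N-terminal region can be replaced with little cost to growth on glucose. The BamA barrel cannot replace the Tob55 barrel in the construct tested. This places the specific requirement in the barrel, whether for its own biogenesis, partner binding or activity, while leaving open whether the bacterial N-terminal region contributes anything.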